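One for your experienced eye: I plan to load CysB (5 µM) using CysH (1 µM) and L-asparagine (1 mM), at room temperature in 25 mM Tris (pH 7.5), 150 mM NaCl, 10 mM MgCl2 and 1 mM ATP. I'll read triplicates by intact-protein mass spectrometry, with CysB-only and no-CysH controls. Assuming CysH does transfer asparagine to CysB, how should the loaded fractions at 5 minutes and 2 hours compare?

CysH uses ATP to activate asparagine, tethers it as a thioester and then passes it to CysB. With five times more CysB than CysH, full loading takes at least five turnovers, so product should accumulate over time, with ATP and asparagine in ample excess. Could the pH hold it back? Hardly, since 7.5 suits this chemistry, thioesters are reasonably stable there, and 25 mM Tris easily absorbs micromolar turnover. Both time points share that buffer anyway.

So I'd expect partial loading at 5 minutes and a larger fraction at 2 hours, unless transfer is fast enough to plateau early. Look for CysB gaining about 114 Da, with both controls remaining unshifted.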